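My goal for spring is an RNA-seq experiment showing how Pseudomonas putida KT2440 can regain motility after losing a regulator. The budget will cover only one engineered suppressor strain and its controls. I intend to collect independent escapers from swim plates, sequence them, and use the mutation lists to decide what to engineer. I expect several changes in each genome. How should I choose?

Swim plates select on healthy cells too, so choosing my commonest hit could mean profiling plate adaptation. In Listeria monocytogenes EGD-e, fliM mutates with or without the rsbX deletion, while the probable suppressors are scattered SigB pathway lesions. I need to check that risk here.

I'll sequence identically selected, independent wild-type isolates and group my escapers' changes by pathway, demoting shared genes but keeping them. Then I'll rebuild the candidate and shared alleles, alone and combined, in the unselected mutant. The simplest construct that swims before new mutants emerge gets the RNA-seq.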